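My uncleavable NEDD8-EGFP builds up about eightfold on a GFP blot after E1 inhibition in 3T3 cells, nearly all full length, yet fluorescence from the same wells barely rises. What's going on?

My best bet is that the protein you're rescuing is mostly dark, so check whether your construct has a linker. Uncleavable NEDD8 joined directly to EGFP's N terminus can suppress most of its fluorescence in mammalian cells, probably by hindering folding or chromophore maturation. A blot counts GFP whether or not it glows, so E1 inhibition builds up the band while the fluorescent pool hardly changes. What signal you have may come from traces of cleaved GFP.

The other main possibility is background, and it's quick to check. If autofluorescence contributes 100 units and your reporter just 2, an eightfold increase only takes you from 102 to 116. Subtract the signal from identically treated parental cells. If you're using a plate reader, switch to flow on live singlets, which also avoids medium fluorescence and errors from cell loss.

To test for dark protein, run unheated lysates on a cold SDS gel beside a dilution series of plain EGFP lysate. Image the gel in the GFP channel, since folded EGFP stays fluorescent, and blot boiled aliquots in parallel. Much less fluorescence per amount of protein means a folding or maturation problem, while a similar ratio points to low expression or detection. Blot the supernatant and pellet from a mild detergent lysis too, because fusion in the pellet suggests aggregation.

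Slow maturation is less likely unless your treatment lasted only an hour or two. After the buildup, add 50 µg/ml cycloheximide for two to three hours with the inhibitor still present. If fluorescence catches up, you just need a later readout.

If the protein stays dark, rebuild with a linker of about 8 to 15 residues, which can restore fluorescence while keeping degradation rapid. Not every sequence is sure to work, so try two and recheck fluorescence per amount of protein in your 3T3 cells, with superfolder GFP as a fallback. Recheck turnover, since a sturdier GFP can resist degradation. If it's fluorescent but scarce, raise expression or use a HiBiT tag for sensitivity. You can follow the current construct by blot meanwhile. If the bright version is similarly short-lived, you're unlikely to be measuring just disposal of misfolded GFP.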